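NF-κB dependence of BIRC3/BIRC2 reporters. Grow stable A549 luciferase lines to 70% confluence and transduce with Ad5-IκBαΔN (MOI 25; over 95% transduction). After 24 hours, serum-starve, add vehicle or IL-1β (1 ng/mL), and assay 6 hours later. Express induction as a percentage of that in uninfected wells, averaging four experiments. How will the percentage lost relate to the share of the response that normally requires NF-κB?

For the percentage lost to equal the NF-κB-dependent share, I need a nearly complete block that does little else. IκBαΔN lacks the serines that IKK phosphorylates, so it survives IL-1β stimulation and retains NF-κB in the cytoplasm. Could there be too little, too late? Strong adenoviral expression over 24 hours should put it well above endogenous IκBα, which turns over in hours and gives it ample opportunity to take over the NF-κB pool. Fewer than 5% of cells escape transduction, so they should leave at most roughly 5% of the dependent signal, with perhaps a little more from weakly expressing cells.

My main hesitation is that uninfected wells differ in both virus exposure and inhibitor. Adenovirus can activate inflammatory signalling, and heavy expression can burden cells. However, entry signalling largely subsides within hours, a standard E1-deleted vector replicates negligibly here, and MOI 25 is moderate for A549. My rough expectation is a nonspecific change of no more than 10–20%. To mimic near abolition of a response, the vector would have to suppress it severalfold. A matched empty or GFP vector would measure this small contribution, which matters mainly when interpreting a slight loss.

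I also consider whether blocking survival signalling could lower luciferase by killing cells. That is a greater concern with TNF, and extensive death after only six hours of IL-1β is unlikely.

I therefore expect the percentage lost to approximate the share of the response requiring NF-κB, with incomplete transduction understating it by a few points. A fully dependent reporter should lose roughly 90–100% of its induction. I would calculate induction above each condition's own vehicle baseline, so that no response counts as zero. The result measures a requirement for NF-κB, including cooperative and indirect effects, so other factors may also be needed for that same share.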